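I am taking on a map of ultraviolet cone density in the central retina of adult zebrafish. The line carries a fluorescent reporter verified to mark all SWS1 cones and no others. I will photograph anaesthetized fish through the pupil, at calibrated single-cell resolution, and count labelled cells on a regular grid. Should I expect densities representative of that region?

Counting labelled photoreceptors makes me ask what the cells go through before I see them. Preparations that digest or permeabilize tissue can carry away its most delicate parts, leaving gaps that pass for anatomy. That is probably why wholemount in situ hybridization can give low cone densities and misplaced peaks, and why such work takes its numbers from a fixed, unhybridized eye.

But that loss requires a processing step, and these retinas will still be inside living fish. The cells make their own label. Nothing is dissected, digested or washed, so there is no opportunity to strip them. Since every cone of interest is marked and can be resolved, I expect representative densities. I will count the fluorescent cells, divide by frame area, and map the values directly.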